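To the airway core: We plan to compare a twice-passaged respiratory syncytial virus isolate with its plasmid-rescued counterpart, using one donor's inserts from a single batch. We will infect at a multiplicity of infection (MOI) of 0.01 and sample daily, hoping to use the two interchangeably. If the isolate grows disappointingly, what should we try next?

Donor variation is the usual suspect, but both viruses will meet the same donor's cells. I would look at how the stocks were made. Preparations matched on one measurement can differ in unmeasured contents, whose effects get attributed to the named material. Dairy lactoferrin, for instance, can inhibit yeasts far better than the pure protein, probably because it carries potent fragments.

Your isolate might carry defective interfering particles, which titration misses, and so seem inherently weaker. With influenza, such a deficit can appear at MOIs of 0.01 and 0.1 yet vanish at 0.001. For your virus this is only a suspicion, but don't assume that 0.01 is low enough.

Next, run both viruses at all three doses, with at least three inserts each and 0.001 as the primary comparison. If the isolate lags only at higher doses, the stock is probably responsible. Check by repeating 0.001 and 0.1 with an independently prepared stock, which should close the gap.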